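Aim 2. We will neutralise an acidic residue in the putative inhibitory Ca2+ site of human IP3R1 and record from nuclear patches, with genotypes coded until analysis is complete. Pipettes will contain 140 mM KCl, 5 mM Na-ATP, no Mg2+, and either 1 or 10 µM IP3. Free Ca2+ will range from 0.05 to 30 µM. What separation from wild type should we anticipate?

Review: Bias in selecting traces is the customary objection, and your coding answers it. My reservation is that every arm shares the same saturating dose of an allosteric regulator. With one influence on gating fixed at its ceiling, a lesion in another can be invisible, and agreement among the arms then gives false reassurance.

That regulator is free ATP, here far above its EC50 of roughly 150 µM. You may well see no separation at all. Mutants at such a site can shut down normally in 5 mM ATP at both proposed IP3 levels, despite a real defect at lower ATP. The evidence is limited and the mechanism unresolved, but this aim could reject a correct hypothesis.

Please specify 100 µM Na-ATP with 1 µM IP3 as the principal condition, retaining 5 mM to test ATP dependence. Peak open probability should remain about a quarter. Because the peak moves to 1–10 µM Ca2+, add 100 and 300 µM points, buffering and measuring free Ca2+ separately for each ATP level. Then state your prediction as unchanged activation, with greater mutant activity along the falling limb in low ATP.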